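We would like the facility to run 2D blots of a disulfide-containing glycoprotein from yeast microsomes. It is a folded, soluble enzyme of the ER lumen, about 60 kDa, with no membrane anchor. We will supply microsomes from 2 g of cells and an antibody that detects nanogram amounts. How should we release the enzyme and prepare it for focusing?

Sensitivity is the usual concern with small preparations, but your antibody should be ample.

Releasing the enzyme means dismantling a membrane ahead of denaturation, which sometimes makes proteins harder to dissolve. Misfolded aggregates anchored in yeast membranes can grow after Triton X-100 treatment until they resist focusing buffer, probably because their uncovered transmembrane segments cling together. That requires aggregated protein lodged in the bilayer. Your enzyme is folded and has no such segment, so opening the vesicles simply lets it out.

Use an ordinary Triton extraction. Resuspend the microsomes in cold buffer containing 1% Triton X-100 and protease inhibitors, leave them on ice for 30 minutes, spin, and keep the supernatant. Precipitate the protein with TCA and acetone to remove salt and lipid, then dissolve it in our standard urea, thiourea, CHAPS and DTT buffer and bring it to us.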